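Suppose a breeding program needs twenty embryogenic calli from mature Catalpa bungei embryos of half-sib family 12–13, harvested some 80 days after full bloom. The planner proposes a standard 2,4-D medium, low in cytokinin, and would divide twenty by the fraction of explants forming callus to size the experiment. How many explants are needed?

An embryogenic callus must pass three stages, so the expected yield from N explants is N × a × b × c, where each factor is the fraction passing one stage.

The first factor must count usable callus. The proposed medium yields only brown tissue that eventually dies, making a zero however high total callusing is. On MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L NAA, with light as the best guess, just over half give green callus by day 20, so a ≈ 0.55.

On illuminated DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, almost half of that becomes compact and yellow-green, so b ≈ 0.45.

Returned to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, those pieces convert within about six weeks at c ≈ 1/7. DKW with these hormones would make c zero.

Assuming each callus moves forward as one piece and the rates hold in sequence, the product is about 0.035. Twenty calli then require roughly 570 explants on average. Plate about 700 on BA and NAA to leave a margin.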